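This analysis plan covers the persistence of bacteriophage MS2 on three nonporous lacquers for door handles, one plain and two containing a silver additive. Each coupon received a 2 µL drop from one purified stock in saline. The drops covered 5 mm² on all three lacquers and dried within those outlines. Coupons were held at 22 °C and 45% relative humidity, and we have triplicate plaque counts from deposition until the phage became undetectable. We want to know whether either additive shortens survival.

How long dried virus stays infectious depends strongly on the number of infectious units per area actually wetted. Identical drops can therefore mislead when they bead on one material and spread on another, because the compact deposit lasts longer through geometry alone. Separating that effect from the material's other properties would require matching the densities.

Here, the same dose covered 5 mm² on every lacquer. The densities already match, so we will compare the coupons directly as inoculated.

For each lacquer, we will fit log titer against log time, omitting time zero and allowing curvature. Survival time will be the point at which the fitted curve crosses a detection limit shared by all three lacquers. We will report these times, and the ratio of each silver lacquer's time to that of the plain one, with 95% confidence intervals. The starting density will be stated as the dose divided by 5 mm².

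A ratio whose interval lies wholly below one will be read as shorter survival on that formulation under these storage conditions.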